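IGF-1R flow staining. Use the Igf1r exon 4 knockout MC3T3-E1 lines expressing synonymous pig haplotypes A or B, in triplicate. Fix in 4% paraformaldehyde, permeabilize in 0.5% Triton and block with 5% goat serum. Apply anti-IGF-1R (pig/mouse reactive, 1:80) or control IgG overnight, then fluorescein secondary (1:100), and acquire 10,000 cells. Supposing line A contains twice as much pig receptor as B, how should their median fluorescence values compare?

Because your antibody recognizes both species, it is worth considering whether mouse protein could contribute to the signal. Disrupting exon 4 should prevent production of full-length mouse receptor, and any truncated product is likely to be scarce. Cross-reaction with another host protein, such as the insulin receptor, is also possible and wouldn't be measured by control IgG. However, both lines share the knockout background, so either source should add a similar amount to each. It would have to equal B's entire pig receptor signal to reduce a twofold difference to 1.5-fold, and be several times larger to obscure it. That is unlikely with a reasonably expressed transgene, and the parental knockout cells would let you measure it.

The other consideration is which receptor pool you detect. Fixation followed by Triton exposes intracellular receptor, including precursor, as well as receptor at the surface. That suits your supposition, which concerns total content. Some extraction or epitope masking may occur, but synonymous haplotypes encode the same amino acid sequence, so both lines should be affected in about the same proportion.

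You should expect line A to have the higher median, with roughly twice B's signal after background subtraction, provided the antibodies are in excess and acquisition uses the same settings within the detector's linear range. The raw ratio will be somewhat below two because autofluorescence and nonspecific staining contribute to both. For illustration, a background of 100 units and a median of 600 in B would predict about 1,100 in A. Subtract each line's control IgG median using linear values, and report the result as total cellular IGF-1R.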